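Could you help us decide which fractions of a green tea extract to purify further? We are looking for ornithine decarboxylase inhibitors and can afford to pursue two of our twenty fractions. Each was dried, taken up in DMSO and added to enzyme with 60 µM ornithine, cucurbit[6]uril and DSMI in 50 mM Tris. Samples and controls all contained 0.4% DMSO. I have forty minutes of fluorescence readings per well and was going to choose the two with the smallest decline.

Please remeasure before choosing. DMSO occupies the cucurbit[6]uril that DSMI needs in order to shine brightly. The fraction of signal left is roughly 1/(1 + DMSO%/0.056), so expect about an eighth at 0.4%. Active and inactive fractions will both look dim and nearly flat, and your two winners could be noise. Matched controls suffer the same loss and cannot undo it.

First, find your solvent limit. Titrate DMSO from zero to 0.4%, including several points below 0.02%, against the complex and against dye alone. At each level, subtract the complex's fluorescence with saturating putrescine from its fluorescence without. Expect this window to hold up to about 0.005%, although that figure has limited support and varies with conditions. Try 10 mM Tris if the pH holds. It can widen the window but will not stop the competition.

Second, get within that limit at the reading, which matters most. Fractions that dissolve fully in water can be followed continuously. For a common ranking, though, I would run them all without reporter, dilute timed aliquots into it and read promptly. The minimum dilution is 0.4/0.005, or 80-fold.

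Third, check sensitivity before spending your fractions. Your ornithine can yield at most 0.75 µM putrescine after dilution, and early samples will hold much less. Use standards with matching substrate and solvent to choose the enzyme amount and timing. Add ornithine cautiously, since it makes competitive inhibitors look weaker. If product remains undetectable, consider derivatising it with the fluorogenic reagent DAB, which should tolerate your solvent level, and confirm that with standards.

Fourth, run enzyme-free controls. Vehicle wells should nearly match solvent-free wells in brightness and in their drop after a putrescine spike. Test every fraction this way too, because its components may bind the host.

Finally, calculate putrescine formation rates relative to vehicle, and purify the two most inhibitory fractions that pass those controls.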